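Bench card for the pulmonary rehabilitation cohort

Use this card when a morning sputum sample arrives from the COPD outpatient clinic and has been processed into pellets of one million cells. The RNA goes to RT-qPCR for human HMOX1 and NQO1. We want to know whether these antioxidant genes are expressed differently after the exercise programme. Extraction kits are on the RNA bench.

1. Add 350–600 µL of Buffer RLT Plus. Buffer alone probably leaves sputum bacteria intact, so their DNA would contaminate the RNA.
2. Vortex with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes to break them open.
3. Clear the lysate at 12,000 × g for 1 minute, then apply the supernatant to the gDNA eliminator, which captures only released DNA.
4. Purify the flow-through without DNase, since repeated digestion degrades RNA.
5. As supporting data are sparse, confirm clearance with universal bacterial PCR, using no-RT samples and a water control.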